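Someone imaging tumours by fluorescence would naturally assume that background light fades towards the red, as tissue's own glow does. But leakage from a filtered lamp can reverse the slope. A fit restricted to falling backgrounds then spills that light into the marker estimate, making it less certain and probably too low when weak.

Even a sensible restriction can move error into the measurement that matters.

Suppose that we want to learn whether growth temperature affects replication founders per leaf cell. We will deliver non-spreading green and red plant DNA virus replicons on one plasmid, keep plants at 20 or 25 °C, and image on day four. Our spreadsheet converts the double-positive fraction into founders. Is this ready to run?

The spreadsheet extracts one unknown by silently fixing another, so any mistake in the second lands on the first. Equal colour shares correspond to the compulsory falling background. Skew makes doubles rarer and lowers the founder estimate, and a change in skew could masquerade as a temperature effect.

One plasmid ensures equal arrival, yet a colour can supply well under a third of founders. Amend the plan to estimate both unknowns.

1. Count green-only (G), red-only (R) and double (B) cells per repeat and temperature.
2. Compute λg = ln(1 + B/R) and λr = ln(1 + B/G).
3. Compare temperatures using λg + λr, and report each colour's share.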